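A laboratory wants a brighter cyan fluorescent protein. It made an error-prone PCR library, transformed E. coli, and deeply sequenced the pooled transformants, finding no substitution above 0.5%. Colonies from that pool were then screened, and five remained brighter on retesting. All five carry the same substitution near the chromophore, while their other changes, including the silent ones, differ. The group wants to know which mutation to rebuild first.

Dismissing the shared substitution as an inherited passenger would throw away the best lead. The reason follows from how a clone comes to carry a mutation.

Let f be the fraction of the library carrying a change before screening. If the change is neutral and unlinked to a useful one, each distinct winner has probability f of carrying it. All k winners then carry it with probability f^k.

Recurrence misleads when f is unexpectedly large. A minor template variant or early PCR error can spread through a construction bottleneck, and its descendants acquire assorted other mutations. At f = 0.9, five winners all carry it 59% of the time without any benefit. A template read cannot establish f, so one would ordinarily sequence about four unselected clones. A sample of n misses a variant with probability (1 − f)^n, which is small for a dominant one.

Here, however, the very pool that was screened has already been deeply sequenced, and f is at most 0.005. Thus f^5 is at most about 3 × 10^−12, which remains negligible even allowing for thousands of possible substitutions. Four unselected clones would add nothing useful, and the usual ranking by recurrence is sound.

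1. List all changes and count each distinct winner once. These five differ and share no silent change suggesting a common ancestor.

2. Put the shared substitution first. Rank the others below it, preferring any that cluster or have similar chemistry.

3. Introduce it alone into a clonally purified, sequence-verified parent, and do likewise for any secondary candidates.

4. Compare brightness with the parent in freshly transformed cells to measure the gain. If the single mutant falls short of the original winners, add their other changes to it individually.

The group should go ahead and rebuild the substitution near the chromophore.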